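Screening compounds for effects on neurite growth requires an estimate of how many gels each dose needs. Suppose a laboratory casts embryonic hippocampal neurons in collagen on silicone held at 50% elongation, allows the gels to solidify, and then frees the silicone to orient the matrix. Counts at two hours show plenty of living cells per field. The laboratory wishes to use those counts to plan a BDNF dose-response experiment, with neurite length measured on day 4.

Correct the casting before calculating replicates. Freeing the silicone after solidification can kill most neurons within three days, so the early counts would greatly overstate the cells available, and apparent growth effects could reflect survival.

Cast new gels, releasing the strain as fibrils first form, after roughly five minutes at room temperature. Then allow 30 minutes at 37 °C. This order preserves neurons and aligns collagen at the same elongation. The loss after late release is poorly quantified, so no correction factor is reliable. Confirm day 4 survival against unstretched controls, and base replication on neurite length variation among the new gels.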